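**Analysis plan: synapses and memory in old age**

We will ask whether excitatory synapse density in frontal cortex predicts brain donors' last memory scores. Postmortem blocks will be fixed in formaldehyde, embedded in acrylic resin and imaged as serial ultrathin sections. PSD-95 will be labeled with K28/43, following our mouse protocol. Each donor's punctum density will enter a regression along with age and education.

Punctum counts reflect synapses only where the antibody works, and K28/43 gives no specific signal in resin-embedded autopsy cortex, for unknown reasons. Regressing on those counts would be meaningless.

We will therefore first stain donor and proven mouse sections together with K28/43, an independent PSD-95 antibody and anti-synapsin, looking for puncta adjoining synapsin across consecutive sections. Failure of both PSD-95 antibodies will prompt a review of preservation and processing. If K28/43 alone fails, we will screen its siblings K28/37, K28/74 and K28/77 on donor sections and measure every donor with one that works.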